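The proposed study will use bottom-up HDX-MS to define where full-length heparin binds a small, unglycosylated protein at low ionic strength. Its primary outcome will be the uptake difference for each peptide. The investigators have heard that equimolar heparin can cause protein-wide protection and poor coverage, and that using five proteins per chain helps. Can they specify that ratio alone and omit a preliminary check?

No. The study will adopt 5:1 as its default but retain the check. Equimolar heparin can indeed mask the site and degrade coverage in this kind of system, and 5:1 is expected to outperform 2:1 on both counts. However, agreement between laboratories is incomplete, and this protein's best ratio may lie elsewhere.

**Samples.** Replicates at 5:1, 2:1 and 1:1 protein:heparin, plus unliganded protein, will be labeled for 30 seconds. Doses in mg/mL will equal protein µM × chain kDa / (1000 × ratio). A further control will first encounter heparin at the quench, at the 1:1 dose.

**Assessment.** Each condition will be assessed for sequence coverage and the extent of reduced uptake. Lost peptides will be recorded as missing. Deterioration of the quench control will prompt an attempt at heparin removal before digestion. Absence of protection will prompt confirmation of binding in the labeling buffer, followed by a higher dose.

**Decision.** Localized protection with good coverage at 1:1 will permit conventional ratios. Failing that, the main experiment will proceed from 5:1 with a 30-second time point.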